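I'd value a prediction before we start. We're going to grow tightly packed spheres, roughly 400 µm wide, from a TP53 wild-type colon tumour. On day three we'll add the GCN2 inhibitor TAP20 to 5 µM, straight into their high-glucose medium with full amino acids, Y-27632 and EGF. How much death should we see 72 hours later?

Many would say that your medium is too rich for GCN2 to matter, but tightly packed spheres can run short of nutrients inside even when well fed. What catches my eye is that a treatment meant to get cells through seeding will still be there during the challenge. Protection left over from one stage can blunt the injury applied in the next, so that the test understates the cells' vulnerability.

By adding TAP20 directly, you leave Y-27632 in place. You may therefore see little or no extra death, and write off a tumour whose core really depends on GCN2.

Y-27632 can abolish this three-day killing. Without it, I'd look for dying cores, particularly as your tumour has the intact TP53 that seems necessary. I can't promise that, because the data are sparse and laboratories don't all agree.

Check by washing on day three and giving vehicle or TAP20, each with and without Y-27632. Make sure withdrawal alone doesn't damage or loosen the spheres, compare each drug arm with its vehicle, and confirm core apoptosis with cleaved caspase-3. Should both stay negative, test drug activity by blockade of starvation-induced ATF4, since killing under glutamine restriction is an unreliable control.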